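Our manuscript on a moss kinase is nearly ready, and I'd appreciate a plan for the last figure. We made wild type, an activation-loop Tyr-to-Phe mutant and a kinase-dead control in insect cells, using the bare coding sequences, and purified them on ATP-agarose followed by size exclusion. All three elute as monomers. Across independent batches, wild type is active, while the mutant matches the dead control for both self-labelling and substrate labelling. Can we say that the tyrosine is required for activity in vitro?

Yes, your existing comparison supports that wording. I would request more constructs if the loss had appeared in a single fusion format, since a mutant that seems dead when joined to GST can be active when joined to MBP, with no warning from wild type. You expressed bare coding sequences, so a fusion partner cannot have caused this loss, and there is no reason to add one now.

Build the figure from your current data. Use equimolar reactions and time points where wild-type signal increases linearly. For each batch and each readout, take the dead control's rate away from the other two rates, then express the mutant as a fraction of wild type. Show the individual batches and state your detection limit, so readers know how much residual activity could have escaped notice. Include the size-exclusion traces as evidence against gross aggregation.

In the legend, name the phenylalanine substitution and keep the words "in vitro". Saying that the tyrosine must be phosphorylated would be a separate claim needing direct evidence.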